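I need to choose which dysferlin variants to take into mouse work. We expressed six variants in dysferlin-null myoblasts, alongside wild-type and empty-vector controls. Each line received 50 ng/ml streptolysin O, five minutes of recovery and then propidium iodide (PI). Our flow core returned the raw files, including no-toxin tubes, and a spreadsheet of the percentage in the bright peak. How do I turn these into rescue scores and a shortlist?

First make sure the measurement can distinguish partial from full rescue. Weakly rescued cells may admit just enough PI to slide the dim peak upward or sit between the peaks. Your spreadsheet treats them as healthy, so a poor variant could rank alongside wild type.

Overlay the raw files, then regate at the 99th percentile of each line's live no-toxin peak. Calculate failure as F = 100 × (P − P₀)/(100 − P₀), with P and P₀ the percentages above that gate in toxin and no-toxin tubes.

Before committing mice, repeat across 50–300 ng/ml with one to two minutes of recovery and fixed gates, since your mild, five-minute condition may let slow variants catch up. Confirm comparable wounding without calcium.

At doses where wild-type cells are starting to fail and the controls separate clearly, score rescue as 100 × (F of empty vector − F of variant)/(F of empty vector − F of wild type). Shortlist from rankings that hold across replicates.

Support comes from fibroblasts, and results vary between laboratories, so verify your shortlist by imaging attached myoblasts.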